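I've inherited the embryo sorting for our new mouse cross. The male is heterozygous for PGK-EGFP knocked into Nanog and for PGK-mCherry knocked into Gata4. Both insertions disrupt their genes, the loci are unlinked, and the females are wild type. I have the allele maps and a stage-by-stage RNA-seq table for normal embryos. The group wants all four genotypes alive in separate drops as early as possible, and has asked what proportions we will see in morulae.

My reflex is to say a quarter each, but that describes inheritance. To see those classes, I need both cassettes to be visible, and sharing PGK doesn't guarantee a shared start. A PGK reporter can come up with its host, around eight cells at Pou5f1 and only in blastocysts at Sox2. Assuming that PGK is always silent until the blastocyst could equally cost me an early sort.

So I'll start with the expression table and find each gene's strong embryonic rise, skipping maternal RNA and trace reads. I expect Nanog by the morula stage and Gata4 in the blastocyst. If the table agrees, green is provisionally early and red late.

For each colour I'll use p = t × d, with t = 0.5 for transmission and d for the share of carriers I can detect. In morulae, green d may be approaching one, though some carriers could still be dim. Red d should be near zero.

That makes green only, pG(1 − pR), about a half. Red only, pR(1 − pG), and both, pG × pR, are about zero. Neither, (1 − pG)(1 − pR), is the other half. Half of each drop would carry the Gata4 allele unseen. I only get four equal classes once red is up too.

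I'm extrapolating from qualitative evidence at two other loci, and mCherry maturation could add a lag. I'll therefore follow embryos in single drops next to wild-type ones, image through day 4.5 and genotype them all. That gives me d by stage, and I'll sort each colour when carriers first stand clearly apart. I'll score whole embryos, since the reporters needn't copy their hosts' spatial patterns.

On real sorts, I'll look for about half positive per colour and distrust the dark controls if I fall short. I'll also immunostain positive and dark samples for NANOG and GATA4. For now, I'll tell the group to expect two classes in morulae and probably four in late blastocysts.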